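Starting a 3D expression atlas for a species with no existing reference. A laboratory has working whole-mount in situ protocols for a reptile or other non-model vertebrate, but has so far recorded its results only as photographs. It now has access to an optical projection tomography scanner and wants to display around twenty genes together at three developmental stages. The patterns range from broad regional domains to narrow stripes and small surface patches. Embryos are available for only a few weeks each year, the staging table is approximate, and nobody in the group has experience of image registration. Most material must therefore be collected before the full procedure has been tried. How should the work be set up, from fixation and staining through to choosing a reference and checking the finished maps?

Bank generously, and pilot the whole procedure on the first embryos or on chick beforehand. Aim for four to six per gene per stage, plus spares. Fix overnight in cold 4% paraformaldehyde, photograph, stage by morphology and store in methanol at minus 20°C.

Stain lightly with NBT/BCIP, since dense precipitate spoils reconstruction. If it hides a thin epithelium used for landmarks, surface signal can map inward and falsely overlap deeper domains, so try fluorescent tyramide for those probes. Embed in agarose, dehydrate, clear in BABB, and scan transmission for chromogenic signal and autofluorescence for anatomy.

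Choose a typical, undamaged, unstained embryo as each stage's reference, moving to an average later. Register anatomy using landmarks in Fiji's BigWarp, trying one broad domain, one stripe and one patch first.

Check maps against withheld landmarks, replicates and photographs. Annotate patches directly on the reference if warping displaces them, and confirm important overlaps by double labelling, since even fluorescent maps cannot reliably separate touching layers.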